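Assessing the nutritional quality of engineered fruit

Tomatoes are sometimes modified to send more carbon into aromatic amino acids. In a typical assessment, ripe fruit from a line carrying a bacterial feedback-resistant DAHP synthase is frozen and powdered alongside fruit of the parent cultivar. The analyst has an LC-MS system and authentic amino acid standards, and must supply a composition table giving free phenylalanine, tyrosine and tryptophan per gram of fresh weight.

Tyrosine and tryptophan tolerate ordinary extraction, but phenylalanine needs care. Such lines may store arogenate, which mild acidity converts to phenylalanine. Separating phases with water converts around half, selectively inflating the engineered line's value.

Extract 30–40 mg of powder on ice for an hour in 400 µL of 2:1 methanol:chloroform containing 25 µM norvaline and 10 µM ¹⁵N-arogenate. Centrifuge, then combine 175 µL of supernatant with 75 µL of chloroform and, crucially, 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10. Mix, centrifuge and freeze-dry the upper phase. Reconstitute in 100 µL of 80% methanol containing 1 mM NaOH.

Resolve the extract by zwitterionic HILIC and assign phenylalanine by retention time. Fragmentation cannot exclude the later arogenate peak, which becomes phenylalanine within the spectrometer.

Performance in acidic fruit needs checking. Calculate the converted fraction, f, as moles of ¹⁵N-phenylalanine at phenylalanine's retention time divided by moles of ¹⁵N-arogenate added, allowing for aliquots and recovery. It should not exceed 0.05. The remaining overestimate is about f times the original arogenate pool.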